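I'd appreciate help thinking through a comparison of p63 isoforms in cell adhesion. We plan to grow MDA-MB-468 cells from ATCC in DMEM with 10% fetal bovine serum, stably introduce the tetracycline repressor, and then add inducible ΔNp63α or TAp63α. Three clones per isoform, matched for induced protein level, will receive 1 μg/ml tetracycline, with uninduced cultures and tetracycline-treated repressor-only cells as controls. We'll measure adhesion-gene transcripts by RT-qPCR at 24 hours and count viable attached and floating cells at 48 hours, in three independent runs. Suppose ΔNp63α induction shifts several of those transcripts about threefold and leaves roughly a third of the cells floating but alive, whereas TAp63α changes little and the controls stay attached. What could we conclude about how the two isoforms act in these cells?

Let's imagine our conclusion proved wrong even though every control stayed attached. What might we have missed? One possibility is that our stock makes its own p63, so that the controls are not truly negative. But that background would be shared by induced and uninduced cultures of each clone, and could not by itself make a third of the cells detach only upon induction. To distort the comparison, it would have to be abundant enough to mask or inhibit induced TAp63α across three clones. That is unlikely against induced overexpression, and the uninduced lanes of our expression blots, probed for total p63, would reveal it.

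We might also ask whether matched protein means matched activity. TAp63α can adopt an autoinhibited form, so its weak effect may reflect limited activation in unstressed cells. That is a property of the isoform under these conditions, however, and would only undermine a claim that it can never affect adhesion. Meanwhile, the repressor-only cells address tetracycline, three clones make an insertion effect unlikely, and the floating cells' viability argues against simple shedding of dead cells.

We can conclude that, at comparable induced levels in MDA-MB-468 cells, ΔNp63α alters adhesion-gene expression and causes viable cells to detach, whereas TAp63α does little on either measure. Transcript changes at 24 hours and detachment at 48 hours fit a transcriptionally driven loss of adhesion, although we have not yet shown which genes are direct targets or which cause the detachment.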